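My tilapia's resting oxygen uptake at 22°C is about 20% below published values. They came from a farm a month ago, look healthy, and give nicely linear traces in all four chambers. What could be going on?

Probably nothing is wrong. A 20% gap is ordinary between studies, and calm, fasted farm fish often fall below published values that include activity or digestion. Check that the papers match your fish's mass, temperature and definition of resting, since 22°C is cool for tilapia.

Linear traces don't exclude a shared scaling error, though. Recalculate one by hand, checking oxygen units, solubility and volume (chamber plus tubing, minus fish), and make sure you aren't oversubtracting background. Then recalibrate at zero and air saturation. Finally, seal partly deoxygenated water in an empty chamber. If oxygen rises, look for flush leaks or replace any silicone tubing.

If those pass, trust your numbers and carry on.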